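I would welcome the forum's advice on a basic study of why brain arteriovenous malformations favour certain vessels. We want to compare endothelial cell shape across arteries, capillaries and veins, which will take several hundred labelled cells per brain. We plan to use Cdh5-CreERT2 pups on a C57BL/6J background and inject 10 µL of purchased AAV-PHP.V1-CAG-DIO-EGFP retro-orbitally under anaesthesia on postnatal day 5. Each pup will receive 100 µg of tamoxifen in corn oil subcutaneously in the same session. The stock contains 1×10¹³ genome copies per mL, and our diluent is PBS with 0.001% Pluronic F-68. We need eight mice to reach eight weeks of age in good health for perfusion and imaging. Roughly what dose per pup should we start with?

What would the undiluted stock deliver? Ten microlitres is 0.01 mL, and 0.01 × 1×10¹³ gives 1×10¹¹ genome copies. Assuming a 3 g pup, that is 1×10¹¹ ÷ 0.003 kg, or about 3×10¹³ per kg.

Do I need that much? Several hundred cells is a tiny fraction of the brain endothelium, and cytoplasmic EGFP shows shape only when neighbours are unlabelled. Dense labelling would work against me.

Is the reporter harmless at any dose? I can't assume so. This capsid concentrates vector in the endothelium while those vessels are still growing, and CAG will drive strong expression for about seven weeks. Many copies per cell could stress the endothelium, alter its shape or compromise the pups' health. That is an inferred risk, and the DIO switch won't protect the very cells I am measuring.

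Could I go too low? Yes, because endothelial division dilutes episomes, and arteries offer far fewer cells than capillaries. That argues against an extreme dilution. The strain is no obstacle, since C57BL/6J carries the receptor variant this capsid uses.

Will tamoxifen be gone before the vector is ready? An oil depot should act for days, overlapping with second-strand synthesis, and incomplete recombination is acceptable for sparse labelling. Tamoxifen and active Cre can affect growing vessels, but a single 100 µg dose is a modest exposure. Pluronic at this concentration should do little beyond limiting losses to plastic.

Where would I start, then? I would give about 1×10¹⁰ genome copies per pup, mixing one part stock with nine parts diluent, so that 0.01 mL × 1×10¹² per mL delivers the dose. I expect healthy adults with enough separable cells, though the best dose could lie threefold either way. I would inject one litter first and examine two pups at three weeks for arterial labelling and bleeding, and enrol about ten for the final cohort to secure eight.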